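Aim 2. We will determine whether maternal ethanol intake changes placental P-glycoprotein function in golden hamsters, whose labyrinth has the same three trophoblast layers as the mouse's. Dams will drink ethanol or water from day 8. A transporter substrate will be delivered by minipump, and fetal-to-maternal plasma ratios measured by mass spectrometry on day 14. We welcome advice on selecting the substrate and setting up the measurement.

Review. A multilayered barrier may offer more than one way across, so being a good substrate is not a sufficient qualification. When neighbouring layers share cytoplasmic channels, compounds that fit those channels can skip the intervening membranes and any pump in them.

Two of the mouse's three layers are syncytia coupled by gap junctions, with P-glycoprotein between them. This probably explains why digoxin, a narrow molecule with low membrane permeability, is insensitive there although excellent in brain and cultured cells. Hamsters may well share the problem. Picking the customary probe could then conceal an effect of ethanol in either direction.

I recommend paclitaxel as the first candidate, because it is both bulky and lipophilic. Screen any alternative for high passive permeability and a minimal projection diameter above about 1.4 nm. That cutoff is tentative, but molecular weight is a poor substitute. Do not borrow mouse doses or effect sizes. Add a pilot to establish a plateau and to see whether a P-glycoprotein inhibitor substantially raises the hamster fetal ratio. Time the matings closely, as fetal albumin can change rapidly in late gestation. Finally, budget for equilibrium dialysis of maternal and fetal plasma in both groups, and make the unbound ratio the endpoint.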